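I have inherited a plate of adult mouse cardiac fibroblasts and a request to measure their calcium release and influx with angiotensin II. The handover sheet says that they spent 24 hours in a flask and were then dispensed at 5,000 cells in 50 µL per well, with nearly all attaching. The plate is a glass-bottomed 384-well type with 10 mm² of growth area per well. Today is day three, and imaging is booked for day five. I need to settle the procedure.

My first question is whether the cells will still have both responses on day five. When these fibroblasts are spread thinly over glass, they take on myofibroblast features, release less calcium, and may show no entry. Five thousand cells would worry me on a full-sized coverslip. Here they occupy 10 mm², which makes about 500 per mm², against a working target of about 300. The culture is dense enough, and I will use the plate as it is.

Tomorrow I will replace the serum with 0.01% bovine serum albumin, leaving a full 24 hours before the booking. I need to pipette against the walls so that I do not scrape these small monolayers.

On the day, I will load our usual calcium indicator, wash, and wait for de-esterification. I will focus near each well's center and place a small region within each cell, since their borders will be touching.

Just before recording a well, I will exchange its buffer for Ca²⁺-free solution and collect a baseline. Then I will add angiotensin II to a final 100 nM and follow the transient until it subsides. Finally, I will bring free Ca²⁺ to 2 mM, holding the agonist concentration steady, and watch for the smaller, sustained rise. A few wells will get vehicle followed by the same calcium addition, to show how much of that rise needs the agonist.

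For analysis, I will correct for background and measure each response from the level immediately preceding it. I will average cells within wells and treat the plate as one isolation.

I will also fix two spare wells for the normal nuclear count and α-SMA stain. The 300 figure comes from limited evidence, so those wells and the control traces are my check on our own conditions. Nothing here calls for changing the seeding.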